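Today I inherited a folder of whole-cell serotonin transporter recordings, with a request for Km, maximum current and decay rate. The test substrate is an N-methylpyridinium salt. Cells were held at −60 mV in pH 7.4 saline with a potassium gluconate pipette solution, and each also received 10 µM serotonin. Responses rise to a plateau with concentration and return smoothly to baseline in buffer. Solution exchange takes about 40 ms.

My first question is whether this substrate can diffuse into the cell and back out. Lipophilic amines do that as neutral bases, depressing the current from inside and prolonging washout by rebinding. For one of those, I would want recordings at pH 5.5 and a direct switch into saturating blocker.

An N-methylpyridinium ion carries a permanent charge, however. It has no neutral base in equilibrium with it, so acidifying the bath would gain me nothing. I can analyze the folder as it stands.

I will subtract baselines, divide each steady current by that cell's serotonin response, and fit I = Imax·C/(Km + C). For decay, I will take the lowest nearly saturating concentration and fit a single exponential after solution exchange is complete, doing the same for serotonin.

If both rates are around 3 s⁻¹, I will say that release is no slower than the potassium-dependent return step, without claiming an off-rate. The voltage, pH and ionic conditions will go beside the numbers.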